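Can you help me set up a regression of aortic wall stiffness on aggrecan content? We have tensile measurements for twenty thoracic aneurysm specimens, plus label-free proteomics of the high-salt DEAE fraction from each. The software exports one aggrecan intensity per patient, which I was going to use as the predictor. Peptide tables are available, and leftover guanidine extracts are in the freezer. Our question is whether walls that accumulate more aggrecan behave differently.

A regression on that export would mistake chain-bearing aggrecan for all the aggrecan that accumulated. Cleaved G1 can remain abundant in aneurysmal wall, but without glycosaminoglycans it elutes before your fraction. A heavily cleaved specimen could therefore look aggrecan-poor, and your slope could partly reflect proteolysis.

Rebuild the predictor first.

1. Thaw the unfractionated extracts, dialyse them, and deglycosylate and trypsinise as you did the fractions. Run equal peptide loads.
2. Sum a consistent set of G1 peptides as your measure of total extractable G1.
3. Rerun a few fractions alongside, and plot log2(fraction/extract) in 50-residue bins. Expect G1 to fall, since the roughly threefold overall proteoglycan enrichment is too modest to offset its loss. G3 may rise, leaving the protein total deceptively steady.
4. Regress stiffness on log extract G1. Fit high-salt G1 and G3 separately as measures of chain-bearing forms, remembering that G3 includes C-terminal fragments as well as intact molecules.

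Do not rescue the old values with a fixed correction. Evidence on the size of the loss is thin, and it may differ between patients.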